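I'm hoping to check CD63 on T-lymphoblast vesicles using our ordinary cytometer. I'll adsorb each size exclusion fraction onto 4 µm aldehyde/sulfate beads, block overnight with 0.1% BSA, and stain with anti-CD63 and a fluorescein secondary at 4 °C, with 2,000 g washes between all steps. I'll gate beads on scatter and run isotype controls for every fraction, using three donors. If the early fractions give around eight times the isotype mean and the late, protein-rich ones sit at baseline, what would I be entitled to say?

Let's start with what the cytometer sees. It detects a 4 µm bead by scatter and measures the fluorescein attached to it. We never need to resolve individual vesicles, so an ordinary instrument is suitable, and the 2,000 g washes only need to pellet beads.

What would we see if there were no CD63? The beads adsorb material indiscriminately, and antibodies could stick to that material or to incompletely blocked surface. But a matched isotype followed by the same secondary faces the same surface in each fraction. We would expect a ratio near one, so an eightfold difference across three donors is hard to explain by stickiness, autofluorescence or bead clumping.

Could the CD63 be on something other than vesicles? It crosses the membrane four times, so it is unlikely to travel as a free soluble protein, and early elution places it on something large. Membrane debris could contribute, but vesicles are the natural explanation in this preparation. We just cannot tell whether they came from endosomes or the plasma membrane.

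Could we be hiding signal in the late fractions? Abundant protein competes for the bead surface, so a little CD63 there might go undetected. To overturn our reading, however, a large share of the vesicles would have to elute with soluble protein, which is unlikely on a working column. Competition also cannot create the early signal. If absence from late fractions mattered, we could spike some early material into them and check its recovery.

We would be entitled to say that the early fractions contain antibody-accessible CD63, consistent with CD63-positive extracellular vesicles eluting ahead of the bulk protein, and that none was detected in the late fractions. The eightfold value is a semiquantitative bead signal, so it does not give vesicle numbers, CD63 per vesicle or the proportion of vesicles that are positive.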